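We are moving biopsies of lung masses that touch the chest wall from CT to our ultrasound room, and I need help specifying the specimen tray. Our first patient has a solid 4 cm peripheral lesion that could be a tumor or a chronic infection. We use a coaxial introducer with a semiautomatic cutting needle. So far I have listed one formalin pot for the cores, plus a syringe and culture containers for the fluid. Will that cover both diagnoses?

Add a second formalin pot for an aspirate cell block. Whatever imaging guides it, a cutting needle can miss tumor. Suction collects somewhat different material, and sending it all for culture leaves any cancer cells in it unseen.

Fix two or three cores in 10% formalin and request organism stains. Then remove the cutting needle, attach a 10 mL syringe to the introducer, and aspirate from the lesion just before withdrawal, avoiding necrotic areas. Attempt this after failed coring too, if the patient is stable.

Using volumes agreed with both laboratories, keep sterile, unfixed portions for cultures and, where plausible, tuberculosis PCR. Put the rest in the second pot for paraffin embedding, regardless of how the cores look. Although the block is the weaker test alone, accepting malignancy in either specimen may cut missed cancers by about half. Keep investigating suspicious lesions despite negative pathology or positive cultures.

That estimate rests on limited CT experience, so track which confirmed cancers only the block detects in your room.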